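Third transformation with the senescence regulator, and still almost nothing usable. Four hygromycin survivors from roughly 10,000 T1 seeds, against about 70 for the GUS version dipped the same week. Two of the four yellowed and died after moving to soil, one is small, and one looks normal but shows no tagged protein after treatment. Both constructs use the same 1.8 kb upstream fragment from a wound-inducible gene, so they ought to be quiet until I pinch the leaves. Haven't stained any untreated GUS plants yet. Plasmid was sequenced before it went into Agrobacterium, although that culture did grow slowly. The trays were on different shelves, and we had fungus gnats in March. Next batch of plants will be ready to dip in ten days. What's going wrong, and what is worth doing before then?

My best bet is that the promoter is active without pinching, and the regulator is killing the transformants that express it. Wound-inducible promoters often fire in flowers, developing seeds or young seedlings, and transplanting is itself a wound. That would explain the low recovery, the two yellowing deaths and a healthy survivor that is probably silent. A nearby 35S promoter driving hygromycin resistance can add to the leak.

Stain untreated GUS plants now, including seedlings if you have spare seed, and flowers and siliques when available. Put tissue straight into cold 90% acetone so sampling doesn't induce it, and include pinched and freshly transplanted material. Blue embryos or seedlings across several lines would largely settle it.

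The runner-up is a poor Agrobacterium culture, possibly carrying a rearranged plasmid, since your sequencing predates that step. Recover the plasmid through E. coli and sequence all of it, compare growth of three fresh colonies with the GUS strain, and PCR your survivors for the insert. Shelves and gnats are unlikely to explain three failures.

Meanwhile, start a version with tighter control. If the regulator is a transcription factor, I would use a glucocorticoid receptor fusion, induced with 10 µM dexamethasone. Otherwise use the XVE system with 5 to 10 µM estradiol. Ten days is tight, but clipping the primary bolts buys about a week. Dip GUS alongside, with both strains at an OD600 near 0.8. Repeat the existing construct only if the untreated stains are clean and you have a verified, healthy culture.

Keep seed from the small plant, which may be a usable weak expresser, and check the normal one for transcript before and one, three and six hours after wounding, since you could have missed a short-lived protein. Next time, move survivors to hygromycin-free plates for a week, then transplant them with agar around the roots.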